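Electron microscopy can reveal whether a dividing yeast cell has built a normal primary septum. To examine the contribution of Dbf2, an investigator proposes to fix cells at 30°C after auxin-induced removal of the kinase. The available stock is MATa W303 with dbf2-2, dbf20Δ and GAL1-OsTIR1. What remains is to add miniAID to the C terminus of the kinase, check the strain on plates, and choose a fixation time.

Put CDC14-TAB6-1 into the stock, and confirm it by sequencing, before attempting the fusion. Otherwise the tag is fatal to dbf2-2 dbf20Δ cells with no galactose or auxin present, and using one repeat instead of three makes no difference to survival. The dominant allele compensates for feeble Dbf2 by letting Cdc14 leave the nucleolus more readily.

Next, integrate 3×miniAID-kanMX, selecting at 25°C on YPD containing G418, and make sure the temperature-sensitive mutations persist. At 30°C, a sound clone grows on YPD and on 2% raffinose plus 1% galactose. Supplementing the galactose plates with 0.1–0.25 mM indoleacetic acid should stop it while sparing the untagged parent. Freeze independent clones, and pick the fixation time from a western blot series, as growth failure does not demonstrate full depletion.

Control sections must come from identically treated CDC14-TAB6-1 cells at the same stage. Check budding, DNA content and lysis before fixation, because depleted cells may start another bud and cannot all be assumed to sit in late mitosis.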